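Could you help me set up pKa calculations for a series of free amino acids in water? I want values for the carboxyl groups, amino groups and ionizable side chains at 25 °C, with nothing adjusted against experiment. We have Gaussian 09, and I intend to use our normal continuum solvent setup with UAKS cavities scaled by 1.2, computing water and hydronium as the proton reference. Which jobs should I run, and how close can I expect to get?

The choice that matters most is the solvent model for your final energies. With those cavities and that reference, the usual IEF-PCM gives amino acid pKa values averaging about two units too high, and you have no fitted offset to absorb the excess. D-PCM removes most of this bias and lowers root-mean-square error by roughly 0.5–1 unit, but only with explicit compensation for escaped charge, the electron density outside the cavity.

1. Find the lowest conformer of each protonation state, optimizing in water with IEF-PCM and `6-31+G*`. IEF-PCM is fine for geometries. Run frequencies to confirm the minima and obtain thermal corrections.

2. Run single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. In the additional PCM section, enter `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Check every input for `ICOMP=4`, since it supplies the compensation.

3. For those jobs, choose M06-2X with `6-311++G**` or `6-31++G**`. Going up to `6-311++G(2df,2pd)` usually increases the error. Stay away from ωB97X-D, which makes compensated D-PCM worse than IEF-PCM.

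4. Put water and hydronium through the identical procedure.

5. Add the thermal corrections to the single-point energies in solution. For each deprotonation, form ΔG = G(base) + G(hydronium) − G(acid) − G(water), with all species at the same 1 M standard state.

6. Convert using pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol. The last term accounts for bulk water.

Expect remaining errors of about two units. Side chains are worse, and those of arginine and tyrosine will still come out high.

The improvement may reflect better treatment of escaped charge, or just cancellation of an offset from the radii and reference, since IEF-PCM already has a correction of its own. Keep the settings together as a package, and run your whole series with compensated D-PCM.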